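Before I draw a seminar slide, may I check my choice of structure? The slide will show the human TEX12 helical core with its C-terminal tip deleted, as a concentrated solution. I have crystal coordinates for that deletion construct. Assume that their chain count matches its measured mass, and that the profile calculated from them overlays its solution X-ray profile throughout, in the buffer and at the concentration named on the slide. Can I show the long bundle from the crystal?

Yes, draw the bundle as it stands.

Trouble with TEX12 comes when a structure is borrowed from a different sequence and supported only by a chain count. The wild-type core is a compact dimer in solution, and the extended dimers from mutant crystals or AlphaFold2 multimer are up to twice too long. A mass measurement misses that, because it contains no information about length.

Your coordinates and solution data belong to one construct. You also have agreement across the X-ray scattering curve, which responds to both the length and the thickness of the particle. That is direct evidence of shape, and concentrated TEX12 lacking its tip does match its crystal structure in this way. No further experiment is needed.

Open the coordinates, display the same assembly that was used to calculate the profile, and colour each chain separately. Take the scale bar straight from the model. In the caption, name the deletion, the buffer and the concentration, so that the audience knows which sample it describes. Then put the crystal structure on the slide.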